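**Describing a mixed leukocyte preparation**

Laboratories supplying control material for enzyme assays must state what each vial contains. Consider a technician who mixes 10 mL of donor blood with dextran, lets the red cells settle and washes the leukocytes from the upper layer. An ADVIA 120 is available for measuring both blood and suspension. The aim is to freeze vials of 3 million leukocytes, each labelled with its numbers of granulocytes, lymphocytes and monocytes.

Cell number and cell identity require separate measurements. The ADVIA recognises neutrophils by their myeloperoxidase, some of which escapes during sedimentation and washing, however gentle. Its differential on the suspension therefore reports too few neutrophils and too many monocytes. The baso channel examines nuclei and remains dependable, although it cannot distinguish monocytes from lymphocytes.

The technician first records the untreated blood's count and differential. After isolation, the vial volume is 3 million divided by the baso-channel concentration. Composition comes from a stained cytospin or, for better monocyte precision, flow cytometry with lineage markers. Each fraction is multiplied by 3 million, so 65% granulocytes corresponds to 1.95 million per vial. The label names the method used.

Whole-blood fractions are a cheaper option after dextran, but they assume that all cell types are recovered equally. They should be used alone only after agreeing adequately with cytospin or flow results from the first donors. Because the analyser's error is poorly quantified, no fixed correction is justified, and each laboratory should inspect its own plots for weakened neutrophil staining.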